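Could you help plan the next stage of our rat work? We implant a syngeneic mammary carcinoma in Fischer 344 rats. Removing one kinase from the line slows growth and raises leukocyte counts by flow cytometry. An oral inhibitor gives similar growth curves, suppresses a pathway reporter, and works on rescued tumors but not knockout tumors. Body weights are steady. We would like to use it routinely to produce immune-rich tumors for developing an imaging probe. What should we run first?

A tumor's leukocyte count reflects both how strongly it recruits cells and how many the host can supply. Your knockout edits only the cancer cells, but an oral drug also reaches marrow, spleen and blood. It could pass every check you describe and give you small tumors with fewer leukocytes. Those checks concern pathway activity, target dependence and gross tolerability, so immunity needs its own tests.

1. Look up the compound's other activities. Anything that injures dividing cells makes a reversal more plausible.
2. Run vehicle, drug, wild-type and knockout groups in both immunocompetent and background-matched Rag2-deficient rats, which lack T and B cells.
3. Within each host, calculate R = mean tumor volume with intervention / mean control volume, pairing drug with vehicle and knockout with wild type. Test the intervention-by-host interaction on log volumes. If R moves toward 1 in deficient rats, the benefit needs adaptive immunity. If it stays equally low, it does not, although innate cells may contribute.
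4. Measure CD45+ cells and their subsets per milligram at about five days of dosing, before tumor sizes diverge much, and again later. This matters most for your probe, since you need the cells to be there.
5. If counts drop, examine blood, spleen and drug-treated knockout tumors. Losses there suggest an action beyond the kinase in cancer cells, which could be off-target toxicity or inhibition of the rat's own kinase.
6. Adopt the drug as a replacement only if it matches the knockout in both direction of infiltration and immune dependence. Otherwise, keep using the edited line and assess another compound.

The evidence for such reversals is narrow, comes from mice, and is inconsistent across laboratories. Your inhibitor may be fine, but confirm that in these rats before booking the scanner.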